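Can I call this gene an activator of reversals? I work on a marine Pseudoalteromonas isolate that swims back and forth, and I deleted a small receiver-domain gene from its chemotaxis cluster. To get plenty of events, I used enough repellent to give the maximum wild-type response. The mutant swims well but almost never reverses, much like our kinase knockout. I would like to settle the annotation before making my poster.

Testing only at the wild-type maximum is common, but it cannot distinguish a missing activator from a missing brake. Without a brake, strong stimulation can stop switching, apparently through excess signal. Myxococcus FrzE receiver mutants behave this way, though your organism needs its own test.

Titrate all three strains from zero through the wild-type plateau. Look for a mutant rate above wild type at low doses and below it at high doses. Then weaken signaling in the mutant, for example by deleting a nonessential amplifier. Restored high-dose reversals support an inhibitor, while too little signal predicts no rescue.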